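When candidates have different needs, testing them identically favours the one whose needs the test happens to meet. Consider lung cells made from stem cells and compared with cells from donors. The derived cells grow faster, so an equal culture period gives them time to drift from their proper identity, understating the resemblance. Staggered starts with a common collection day are fairer. Even elapsed time, then, can be a biased setting.

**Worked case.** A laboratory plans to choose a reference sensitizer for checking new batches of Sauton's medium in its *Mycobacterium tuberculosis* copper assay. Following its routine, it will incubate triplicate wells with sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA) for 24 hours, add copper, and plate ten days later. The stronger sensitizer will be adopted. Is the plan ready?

Like the two cell populations, the aldehydes are held to one clock, which may carry one past its useful window. Here that is methylglyoxal, and pHBA would win without a fair contest. The resemblance is one of design, since the mechanism in the bacteria is unsettled.

Timing actually reverses these compounds' effects. Methylglyoxal increases survival when it precedes copper, and reduces survival when it accompanies copper. pHBA sensitizes when given a day early, and apparently protects when given simultaneously. The plan therefore needs staggered additions. Start all wells together, giving 1.2 mM pHBA on day −1 and fresh, sublethal methylglyoxal with copper on day 0. Use several copper doses near 30 µM, and judge each aldehyde against controls of the same age.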